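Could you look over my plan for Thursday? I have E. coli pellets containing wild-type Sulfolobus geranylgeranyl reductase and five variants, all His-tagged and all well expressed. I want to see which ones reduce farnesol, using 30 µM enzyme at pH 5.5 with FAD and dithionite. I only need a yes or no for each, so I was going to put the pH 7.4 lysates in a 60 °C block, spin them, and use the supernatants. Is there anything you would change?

I would replace the heating with small cobalt or nickel purifications, even for a yes or no. Heated reductase can look fine at pH 7.4 and then mostly precipitate at pH 5.5, giving you false negatives. Bind each unheated, clarified lysate, wash with neutral buffer, and elute at pH 7.4 to preserve recovery. Let the acid in only as you mix the reactions. This advice rests on little evidence, so first incubate an aliquot of each under full assay conditions, spin it, and compare pellet with supernatant on a gel. Include a known substrate to confirm activity.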